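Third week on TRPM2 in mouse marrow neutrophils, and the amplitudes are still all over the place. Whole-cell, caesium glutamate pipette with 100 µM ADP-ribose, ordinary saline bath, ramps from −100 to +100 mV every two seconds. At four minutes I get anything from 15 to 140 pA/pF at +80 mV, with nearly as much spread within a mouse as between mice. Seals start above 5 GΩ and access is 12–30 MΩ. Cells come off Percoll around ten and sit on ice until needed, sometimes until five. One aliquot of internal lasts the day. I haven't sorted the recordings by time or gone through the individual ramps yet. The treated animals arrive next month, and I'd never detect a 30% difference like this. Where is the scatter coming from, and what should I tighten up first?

My best bet is uncontrolled calcium. ADP-ribose needs intracellular calcium to open TRPM2, and calcium entering through the channel feeds back, so at a submaximal 100 µM, small differences get amplified. Your +80 mV reading probably also includes swelling-activated chloride current, which dialysis switches on within minutes in neutrophils, even in a slightly hypertonic bath. Next come cells ageing over seven hours, uneven dialysis through 12 to 30 MΩ, and ADP-ribose deteriorating if the aliquot warms up.

First, plot your existing amplitudes against time of day and access, and look through the ramps. TRPM2 should be nearly linear and reverse near 0 mV. Outward rectification suggests chloride or proton current, so measure at −80 mV instead. Use the plateau or peak, since four minutes may catch cells at different stages. Leak is also linear, so finish with NMDG, which should remove nearly all the inward TRPM2 current. If you need the outward current too, include 100 µM NPPB in the bath after checking that it spares TRPM2. Replacing chloride may not be enough, since even gluconate permeates.

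Next time, clamp free calcium near 300 nM with 10 mM BAPTA and use 500 µM ADP-ribose. Keep a submaximal condition if the treatment might alter sensitivity. Accept access below about 15 MΩ, hold bath temperature steady, and record within four hours of isolation. If afternoons look worse, a fresh aliquot at three will separate old internal from old cells.

For the treated animals, interleave groups blind and calculate power from mouse averages, aiming for five to eight cells each. If scatter persists, check purity with Ly6G, since marrow preps include immature cells and monocytes.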